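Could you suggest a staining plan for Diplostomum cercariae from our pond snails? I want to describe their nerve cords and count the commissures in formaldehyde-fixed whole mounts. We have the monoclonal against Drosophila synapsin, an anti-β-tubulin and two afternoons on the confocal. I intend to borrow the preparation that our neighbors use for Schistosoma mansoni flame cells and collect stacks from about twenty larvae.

A quick description could report commissures as absent when they are merely unstained. That flame cell preparation probably includes Proteinase K. In S. mansoni cercariae, this treatment weakens synapsin staining and often erases neural tubulin labeling while the protonephridia stay labeled. Watch for the same in Diplostomum.

Leave out the entire treatment, including post-fixation. For synapsin, fix for 2 hours in artificial pond water with formaldehyde at 4% final, then permeabilize for 20 minutes in PBS with 1% SDS. Rinse, block and apply your monoclonal. Follow with peroxidase-conjugated secondary (1:100, 2 hours, room temperature), a 2-hour wash and fluorescein tyramide (1:50). For neural tubulin, fix another tube for 20–25 minutes and stain without enzyme, SDS or post-fixation.

Is success guaranteed? No. The synapsin recipe works in S. mansoni cercariae and miracidia, but for your species it is a starting point. Look for neuropil, cords and commissures in a few larvae first, and begin with undigested material.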